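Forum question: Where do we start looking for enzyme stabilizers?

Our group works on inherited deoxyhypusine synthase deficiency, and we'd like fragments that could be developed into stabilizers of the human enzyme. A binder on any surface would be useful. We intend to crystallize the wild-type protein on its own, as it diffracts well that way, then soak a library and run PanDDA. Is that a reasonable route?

Best answer: Yes, provided you co-crystallize with NAD. When this enzyme lacks its cofactor, the loops that bind it are disordered, however good the diffraction looks. They generate most of the spurious PanDDA events that would bury your hits. NAD orders them and gives you a screen you can read, and your search doesn't depend on the one pocket it fills. Bring your protein to 20 mg/mL with 5 mM NAD, mix equal volumes of that and mother liquor, and soak your library into the crystals that grow.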